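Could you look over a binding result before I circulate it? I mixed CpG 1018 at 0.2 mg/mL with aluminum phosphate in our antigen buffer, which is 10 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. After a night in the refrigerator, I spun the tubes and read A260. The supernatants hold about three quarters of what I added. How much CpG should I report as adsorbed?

Don't report a figure yet. Negatively charged aluminum phosphate should bind little CpG, so suspect your detergent first. LDAO at 0.05% can remove free CpG, apparently by precipitation, even in clear, neutral saline. An aluminum-free control containing LDAO suffers too.

Findings vary between labs, so test your buffer. Process replicate aluminum-free CpG tubes with and without LDAO exactly as before. Divide the blank-corrected supernatant A260 with detergent by that without. If recovery falls short, reduce LDAO and repeat. Only once recovery is complete should you calculate binding as 1 − (sample supernatant/control supernatant).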